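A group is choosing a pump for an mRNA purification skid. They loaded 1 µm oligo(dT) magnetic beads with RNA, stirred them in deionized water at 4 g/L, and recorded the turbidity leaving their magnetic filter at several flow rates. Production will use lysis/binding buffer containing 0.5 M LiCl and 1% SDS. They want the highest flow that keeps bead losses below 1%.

**Why not simply take the fastest flow that passed?**
That assumes single beads. In water, loaded beads at this concentration can form roughly 6 µm agglomerates within minutes, despite vigorous stirring, and these are captured more easily.

**Won't salty buffer clump them even more?**
Salt screening suggests so, but in this SDS-containing buffer they stay near 1.1 µm. Production losses could therefore exceed the limit.

**What should determine the pump choice?**
Repeat the flow series with freshly sonicated, loaded beads in production buffer, sizing the feed throughout. Apply the 1% limit to those results.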